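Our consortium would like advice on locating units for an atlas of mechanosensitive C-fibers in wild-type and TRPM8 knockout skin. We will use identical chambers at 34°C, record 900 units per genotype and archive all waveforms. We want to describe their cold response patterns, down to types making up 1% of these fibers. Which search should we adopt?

Whenever a catalogue must include rarities, I check whether there will be enough draws to meet them. Too few, and a real category simply fails to appear. This probably explains why mechanical surveys of about 50 knockout fibers can miss the strongest cold responders and understate what remains.

That failure needs a small sample, and you will have 900. A 1% type should appear about nine times, and the chance of drawing none is roughly one in ten thousand. Every fiber within your scope responds to pressure, and your bath is warm enough to expose thresholds near 32°C.

Adopt the standard glass rod search. Work systematically across the skin, accept each single C-fiber, and cool it to about 7°C over 60 seconds. That one sample will provide both the response patterns and their frequencies.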